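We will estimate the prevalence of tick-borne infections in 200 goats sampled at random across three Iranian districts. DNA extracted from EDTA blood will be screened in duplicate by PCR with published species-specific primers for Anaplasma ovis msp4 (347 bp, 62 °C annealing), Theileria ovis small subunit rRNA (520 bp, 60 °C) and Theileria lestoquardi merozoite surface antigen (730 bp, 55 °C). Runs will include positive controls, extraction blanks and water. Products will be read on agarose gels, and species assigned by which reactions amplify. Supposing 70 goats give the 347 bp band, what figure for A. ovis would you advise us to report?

Report an A. ovis prevalence of 35% (70 of 200 goats), with a 95% confidence interval of roughly 29% to 42%.

Since species is assigned from a band, it is natural to ask whether other DNA could produce it. To inflate the estimate appreciably, that DNA would have to be common in these goats, bind both primers at 62 °C and yield a product close to 347 bp. Goat or Theileria DNA is very unlikely to do so, because msp4 is a bacterial surface protein gene. The closest candidate, A. marginale, is mainly a cattle parasite, and species-specific primers are designed to exclude such relatives. The blanks and water controls cover contamination, and duplicates guard against sporadic bands. With the controls behaving as expected, the 70 positives can be taken as A. ovis.

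The figure is also biologically reasonable, as goats in endemic areas often remain carriers for long periods. Describe it as the prevalence of PCR-detected infection, and include any goats that also give a Theileria band among the 70.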